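How much of a result comes from a setting that nobody varied?

A plant chitinase, extracted routinely and assayed at pH 5, can digest chitin fragments while seeming unable to cut related bacterial signals. Prepared differently and assayed fresh at pH 7, it cuts them. Assay acidity or protein instability may be responsible.

A sensor built from a target-binding DNA strand can respond in a cool room, fall silent a few degrees higher, and respond in reverse at body temperature, probably because the free strand folds differently. With both enzyme and sensor, one default condition can hide a candidate's ability.

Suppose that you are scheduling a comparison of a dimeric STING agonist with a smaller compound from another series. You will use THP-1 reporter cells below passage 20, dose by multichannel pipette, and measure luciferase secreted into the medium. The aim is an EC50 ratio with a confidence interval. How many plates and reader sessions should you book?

Booking one session per experiment would fix a default for two dissimilar compounds, with elapsed time in place of pH or temperature. An early session would sell the slower compound short, and replication would only narrow the interval around a ratio valid at that hour. Unlike the silent sensor, both compounds could give excellent curves.

Readout time can move an agonist potency ratio by well over tenfold. The cause is unsettled and no hour gives the true value, so schedule as follows.

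1. Book sessions at 8 and 24 hours for each of three independent experiments, making six plates.
2. Put full curves for both compounds on every plate, leaving room for a hundredfold shift.
3. Reserve cells to compare STING phosphorylation over the first six hours, at each compound's 8-hour EC80.
4. Divide early by late EC50 for each compound, and test on a log scale whether these shifts differ.
5. If they are similar, report one ratio for the window. If not, book more times and report each ratio with its own.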